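A marker is only known to be specific in the conditions where someone checked. Researchers turning stromal cells from rat fat into myelin-making cells meet this with O4, a standard sign of the desired type. One reprogramming factor alone induces it in incompletely converted cells, so counting O4 overstates success.

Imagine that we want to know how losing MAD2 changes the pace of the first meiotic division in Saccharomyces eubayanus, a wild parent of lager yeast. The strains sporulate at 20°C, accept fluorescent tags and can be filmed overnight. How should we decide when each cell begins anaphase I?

Any landmark will be borrowed from other cells, and one that appears prematurely will credit ours with progress they haven't made. The customary choice, release of the enzyme Cdc14 from the nucleolus, could be our O4 and exaggerate the mutant's speed.

In baker's yeast, mad2Δ and mad1Δ cells, though not mad3Δ, often release it before their kinetochores, the chromosomes' spindle attachments, split into two metaphase clusters. The cause is unknown, and this relative needs checking.

Tag the cohesion protein Rec8 green and the kinetochores red. Score anaphase when most Rec8 suddenly disappears, verifying in each strain that chromosomes then move poleward. Time the stretch from kinetochore reclustering to splitting separately from metaphase, because in baker's yeast the deletion prolongs one and shortens the other.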